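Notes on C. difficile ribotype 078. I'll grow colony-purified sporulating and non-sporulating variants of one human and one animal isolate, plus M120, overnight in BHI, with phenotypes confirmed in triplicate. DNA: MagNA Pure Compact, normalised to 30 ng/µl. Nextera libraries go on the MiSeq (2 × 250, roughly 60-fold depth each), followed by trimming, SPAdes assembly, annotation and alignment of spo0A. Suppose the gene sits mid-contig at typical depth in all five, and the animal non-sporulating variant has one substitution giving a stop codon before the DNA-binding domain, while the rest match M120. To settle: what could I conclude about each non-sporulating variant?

Consider what your cells go through before extraction. Overnight in BHI they grow mainly as vegetative cells, so both types should yield DNA, and their spo0A sequence is the same whether or not they are sporulating at harvest. A revertant or new mutant would have to take over much of the culture to change the consensus, which is unlikely in one night from a purified colony with a confirmed phenotype.

Could the stop codon be a sequencing error? At roughly 60-fold depth, most of several dozen reads would need to carry the same wrong base, whereas MiSeq substitution errors typically run below 1%. A mid-contig position at normal depth also argues against an assembly artefact, and the same site reads normally in your other four genomes. A glance at the reads on both strands should be enough.

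A cell carrying that stop can still sense starvation, but any truncated Spo0A it makes lacks the domain needed to bind promoters. It cannot switch on the early sporulation genes, so it never starts building a spore. The human variant encodes a full-length protein, but it might make too little, fail to phosphorylate it, or stall at a later stage.

You could therefore conclude that the animal variant carries a real spo0A nonsense mutation, absent from its sporulating partner, that very probably explains its phenotype. Restoring sporulation with an intact copy would establish causation and exclude a second blocking mutation. For the human variant, you could conclude only that a change in the spo0A coding sequence is not the cause, so the two variants have reached the same phenotype through different changes. Compare its whole genome with that of its own sporulating partner, including the spo0A promoter, sigH and downstream sporulation genes, and look for insertions, deletions and inversions as well as substitutions.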